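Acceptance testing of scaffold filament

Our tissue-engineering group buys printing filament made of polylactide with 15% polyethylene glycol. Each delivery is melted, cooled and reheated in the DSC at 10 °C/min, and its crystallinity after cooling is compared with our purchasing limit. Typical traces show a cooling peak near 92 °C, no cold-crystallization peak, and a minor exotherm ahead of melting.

Polylactide plasticized this way can form α crystals even below 100 °C.

1. Treat cooling crystals as α, because the α′ enthalpy would inflate results roughly 1.3-fold.
2. Divide cumulative cooling heat per gram of polylactide by 45.7 + 0.74T − 0.0011T² J/g (T in °C), since α's enthalpy varies with temperature. Compare the maximum with the limit.
3. Attribute the minor exotherm to α′ gained during reheating, because such growth needs no visible peak.
4. Check each new grade by diffraction, as few formulations have been verified.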